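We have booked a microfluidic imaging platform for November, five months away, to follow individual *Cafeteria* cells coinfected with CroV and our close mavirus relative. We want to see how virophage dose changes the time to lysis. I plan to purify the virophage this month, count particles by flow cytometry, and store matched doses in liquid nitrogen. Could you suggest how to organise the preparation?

What catches my eye is the liquid nitrogen between counting and infection. Freezing apparently damages these particles, and after thawing they have no infectivity at all. Every dose would deliver zero infectious virophage.

Spend this month making carrier cells. Filter fresh lysate twice (0.22 µm) and add it, without CroV, to a host lacking CroV-inducible virophages, such as RCC970. Subculture 1 mL into 20 mL every two days for a week. From cultures with 0.1–0.3 virophage copies per host genome, dispense 0.3 cells per 200 µL well. A week later, freeze the clones that are qPCR-positive for virophage polymerase B.

For recovery, give thawed cells CroV at a multiplicity of 0.01–0.1 and double-filter after at least 90% die. You will normally need one amplification in unmodified host, at multiplicities of no more than 0.01 for virophage and 0.1 for CroV.

Keep live virophage until replicate trial recoveries show the correct sequence and CroV dependence, with nothing from CroV-infected unmodified cells. Then schedule the final harvest within two weeks of imaging, and set your doses from that refrigerated batch.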